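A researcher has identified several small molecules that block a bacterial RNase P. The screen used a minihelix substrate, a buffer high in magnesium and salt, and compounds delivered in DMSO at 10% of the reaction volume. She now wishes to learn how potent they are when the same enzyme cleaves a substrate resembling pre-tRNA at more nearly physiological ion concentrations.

Most people would first reuse the screening stocks at the same dilution.

**1. Why is that likely to disappoint her?**

The DMSO itself will probably slow cleavage, perhaps beyond use. Tolerance can shrink from around 30% in a high-salt minihelix reaction to around 2% in the more native one. The separate contributions of substrate and buffer are unknown, and the figures reflect only a few bacterial assays.

**2. How can she tell whether her reaction is affected?**

She should omit compounds and test 0, 0.5, 1, 2, 5 and 10% DMSO with the new substrate and buffer. A level is acceptable when its initial rate divided by the solvent-free rate remains about one. Comparing compounds only with vehicle wells cannot reveal the loss, because both contain DMSO.

**3. What if her doses require too much solvent?**

The required percentage is 100 × top dose / stock concentration, so stronger stocks may suffice. She can also dissolve fresh solid in PEG 200, which can permit dose-response measurements at 10%. She must then recheck solubility, solvent tolerance and the linear time window.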